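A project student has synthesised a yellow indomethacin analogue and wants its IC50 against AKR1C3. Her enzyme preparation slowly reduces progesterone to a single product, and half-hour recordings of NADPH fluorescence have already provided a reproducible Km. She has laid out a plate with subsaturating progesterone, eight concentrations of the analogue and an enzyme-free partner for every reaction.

**1. Does her Km justify keeping this readout?**

No. Inhibition flattens an already small slope, and the analogue may dim NADPH. Blanks can fade faster than reactions, making net rates negative.

**2. Would NADPH standards at every dose solve that?**

No. Rescaling a negative rate leaves it negative.

**3. What should she do?**

She should measure the reduced steroid, which has essentially no background. She stops reactions after equal times during linear formation, adds internal standard and quantifies by chromatography with mass spectrometry. She then fits percent of uninhibited activity against dose.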